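A hasty reader, seeing bacteria thrive without an added iron carrier, concludes that carriers hardly matter. Yet casamino acids, a protein digest used to enrich the medium, can deliver iron through the same transporters, so the control already has help.

Similarly, maltose-binding protein, which closes around maltose, can emerge from mammalian cells already shut, probably around a host molecule. Adding maltose then changes nothing, and the supposed open state is mismeasured. In both cases, something left out has an unlisted substitute.

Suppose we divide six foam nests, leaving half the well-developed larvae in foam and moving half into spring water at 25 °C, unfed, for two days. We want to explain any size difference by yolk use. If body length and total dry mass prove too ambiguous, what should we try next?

The plan equates giving nothing with receiving nothing. Wherever the surroundings can fill that gap, their contribution gets credited elsewhere.

| Bacteria | Protein | Larvae |
|---|---|---|
| No carrier added | No maltose added | No food added |
| Digest | Probable host molecule | Possibly microbes or debris |
| Good growth | Closed shape | Extra mass |

Here only the aquatic group has access, so its yolk conversion could be overrated.

Examine the guts next. Larvae in clean-looking water can fill them and produce feces within two days, while nest siblings remain packed with yolk. Sample both groups at the split and at matched ages, starting early. Under a dissecting microscope, score yolk, foreign material and feces separately. Claim faster or more efficient yolk use as the explanation only for differences that precede foreign material. For later ones, name feeding too, although full guts don't prove that it caused growth.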